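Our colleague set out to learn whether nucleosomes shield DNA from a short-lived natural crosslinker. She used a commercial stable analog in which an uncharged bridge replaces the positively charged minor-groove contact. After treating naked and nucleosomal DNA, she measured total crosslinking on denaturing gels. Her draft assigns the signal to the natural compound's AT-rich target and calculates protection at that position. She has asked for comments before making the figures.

The draft could report protection at a position where the analog hardly reacts. The charged contact plausibly did two jobs, drawing the parent into AT-rich grooves and keeping it away from guanine amino groups. Without it, GC-centered sites can overtake the original target even though every reactive group remains. Total crosslinking would then reflect shielding elsewhere on the nucleosome.

Before interpreting protection, she should expose matched single-site duplexes to both compounds, including the native target and variants with one or two GC substitutions. She should match pH where possible and keep each compound below saturation on its best substrate. For each lane, she should divide crosslinked intensity by the sum of crosslinked and uncrosslinked intensities, then compare the two rank orders. Heat depurination, piperidine cleavage and a sequencing gel will locate the modified bases, including those in her nucleosomal fragment.

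Reversal has little evidence behind it so far, and her analog may pass. Her conclusion extends to the natural compound only if the favored sites, rejected sites and reacting bases agree.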